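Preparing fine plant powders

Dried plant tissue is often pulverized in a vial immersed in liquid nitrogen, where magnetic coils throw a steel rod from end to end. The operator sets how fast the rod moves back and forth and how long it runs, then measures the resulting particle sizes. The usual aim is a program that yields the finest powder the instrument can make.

Settle the rate first and the duration second. Although maximum speed promises the most impacts, particle size can fall and then climb again as the rate rises, ending at roughly double its minimum. Running longer is an unreliable remedy because size can stall at that coarser level. Hold load and time constant, try 8, 10, 12 and 15 per second, and select whichever produces the smallest particles. Then lengthen or shorten the run at that setting. This pattern is not established across materials, so check it whenever the tissue, load or vial changes.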